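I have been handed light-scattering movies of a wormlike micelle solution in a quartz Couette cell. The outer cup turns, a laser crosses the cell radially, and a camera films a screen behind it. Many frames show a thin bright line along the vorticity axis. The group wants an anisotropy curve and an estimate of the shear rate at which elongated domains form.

The screen collects light scattered by everything along the beam, including the quartz walls. A scratch or smear can therefore draw the same line as domains stretched along flow. If I calculate anisotropy now, I may be measuring the cup.

I need empty-cell images with the same beam position, polarizers, exposure and gain. Above all, I need them at several cup angles, because turning brings different quartz into the beam and one blank could land on a clean patch. I will turn the inner cylinder too, if possible.

If the line appears, I will clean the cell and optics and remeasure. Whatever persists gets a sector mask, sized from the blanks and fixed across shear rates. Those pixels count as missing when I calculate intensity against azimuth in a fixed ring outside the beam stop. Subtracting one blank would be unreliable for something that varies with cup angle.

The line could still be real. I will interpret it if it is absent from every blank, survives cleaning and reloading, and follows shear reproducibly.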